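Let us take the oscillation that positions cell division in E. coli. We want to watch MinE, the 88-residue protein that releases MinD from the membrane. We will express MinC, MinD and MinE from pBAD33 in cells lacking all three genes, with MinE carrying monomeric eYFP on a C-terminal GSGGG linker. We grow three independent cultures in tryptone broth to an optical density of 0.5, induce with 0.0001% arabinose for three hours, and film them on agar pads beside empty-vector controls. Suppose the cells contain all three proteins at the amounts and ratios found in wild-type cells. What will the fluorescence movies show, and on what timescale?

Tagging works best when a protein has a spare end and its job tolerates extra bulk, so it is worth asking whether MinE qualifies. It is about 10 kDa, and you are adding about 27 kDa to each subunit of a dimer through only five residues. The C-terminus is the sensible end, since the membrane anchor and MinD-contacting helix are near the N-terminus. However, the C-terminal domain is hardly spare. It forms the dimer and holds those elements in a latent state, rearranging to release them when it meets MinD. Two tethered barrels could readily hinder that switch or the approach to MinD and the membrane. Monomeric eYFP avoids tag dimerisation but does nothing about bulk.

How much impairment would matter? Abolishing oscillation would take a large loss, and C-terminal MinE fusions can oscillate. Changing its timing takes much less, because the period depends on the ratio of MinD to active MinE. Your cells have no untagged MinE to compensate, so wild-type amounts will probably behave like a MinE shortage. Empty-vector cells cannot reveal this, since they have no Min system to compare.

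I would therefore expect an impaired version of the normal pattern. Native MinE forms a ring near midcell that sweeps towards a pole and then reforms in the other half, with a full cycle of roughly 40 to 60 seconds at room temperature. Your fusion will most likely still move from pole to pole, but more slowly and less regularly, at a rough guess over one to several minutes, with weak rings or stalling in some cells and incomplete correction of division. The exact period needs measuring. Film every five seconds or so for at least ten minutes, and compare cell lengths and minicell frequencies with the same plasmid carrying untagged MinE. Following labelled MinD with tagged versus untagged MinE will show how much of the timing is due to the tag.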